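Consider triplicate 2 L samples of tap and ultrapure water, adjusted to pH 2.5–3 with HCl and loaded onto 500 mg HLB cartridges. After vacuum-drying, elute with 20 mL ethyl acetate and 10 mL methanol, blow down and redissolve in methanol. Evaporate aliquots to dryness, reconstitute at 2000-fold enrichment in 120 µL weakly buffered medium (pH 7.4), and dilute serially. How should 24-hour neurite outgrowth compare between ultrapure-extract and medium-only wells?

Ultrapure water contains almost nothing for the cartridge to concentrate, so its extract should support the same neurite outgrowth as medium alone.

Acid carryover could undo this, since the medium is weakly buffered and 2 L at pH 2.5–3 contains roughly 2–6 mmol of HCl. However, HLB does not appreciably retain HCl, so nearly all of it runs to waste. If around 50 µL of water survives vacuum-drying, it holds at most about 0.15 µmol. Making 120 µL at 2000-fold enrichment takes 12% of the extract, giving roughly 0.15 mM acid at the top dose even if none evaporates. A few millimolar buffer would absorb that with little change in pH. In practice, evaporation removes more of the HCl, along with the ethyl acetate and methanol, and each dilution reduces what remains.

The obvious reading therefore holds. Outgrowth in the ultrapure-extract wells should be about 100% of the medium-only value, within normal well-to-well scatter, with no trend across the dilution series.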